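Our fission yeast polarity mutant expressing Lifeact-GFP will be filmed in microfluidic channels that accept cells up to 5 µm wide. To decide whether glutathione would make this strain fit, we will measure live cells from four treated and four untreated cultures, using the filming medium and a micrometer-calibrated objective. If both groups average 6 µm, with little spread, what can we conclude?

Absolute widths invite doubts about scale, but the calibration settles those. The design also puts a probe on the shape-building machinery in both groups, and a probe that changes the baseline can conceal a treatment's action. Lifeact-GFP can apparently normalise mutant shape in part, so a claim that glutathione cannot correct the mutation would need untagged cells, and preferably a strain with impaired glutathione breakdown.

Your question, however, is whether this tagged strain fits. Any narrowing by Lifeact will be equally present during filming, so it belongs in the measurement. No result from untagged cells could change your decision. Proceed as drafted.

1. Grow the cultures at the dose and temperature intended for filming.
2. Measure each cell at its widest point, and calculate the fraction that fits in each culture.
3. Given the supposed result, conclude that this treatment won't make the strain fit, and order wider channels.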